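If you bred citrus, you'd assume that a stem testing positive for greening bacteria meant a susceptible plant. But shoots grafted onto infected roots can test positive without passing on infection, probably because bacteria keep drifting upward and PCR counts the dead ones too.

If you tracked radiolabelled cells by PET, you'd assume that a bright skeleton meant cells in bone. But dying cells spill their radioactive metal, and bone collects it. Each measurement includes the leftovers of earlier events.

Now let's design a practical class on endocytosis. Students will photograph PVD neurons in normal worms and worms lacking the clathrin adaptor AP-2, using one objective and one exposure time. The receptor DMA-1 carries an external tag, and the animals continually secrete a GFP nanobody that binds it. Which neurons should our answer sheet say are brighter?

Again we have a durable marker and plenty of time for it to pile up downstream. The nanobody is our bacterial DNA or our metal, and the endosome is our stem or bone. Normal neurons keep filling that store. Whether it outweighs the surface is something analogy can't tell you, but for DMA-1 it probably does, because the mutants are dimmer. Students could easily conclude that they have less surface receptor.

So write "the normal ones", and explain that green means a receptor has visited the surface, wherever it is now. Have students first compare summed punctate and diffuse fluorescence in normal worms, with a RAB-7 marker to identify late endosomes. Then have them measure total green and puncta per micron in both strains. When both fall, they should suspect reduced uptake.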